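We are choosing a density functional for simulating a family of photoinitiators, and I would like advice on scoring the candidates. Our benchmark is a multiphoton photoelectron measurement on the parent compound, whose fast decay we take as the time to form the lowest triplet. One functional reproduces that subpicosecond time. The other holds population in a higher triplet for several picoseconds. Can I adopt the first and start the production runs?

Establish what your benchmark times before ranking anything against it. A triplet with a deep vacancy ionizes chiefly into a highly excited cation. If your photons fall short of that cation, the measurement can omit a slow stage, and you would reward the functional that also omits it.

Extract the dominant configuration of every populated state, looking hardest at triplets that have no equivalent among the low singlets. Take out the promoted electron and compute the energy of that cation state at the same geometry. The expected electron energy is your total probe energy minus the gap between the two states.

Should it be barely positive or negative, postpone the choice. A closed channel does not prove the slower simulation right, so test it with an extreme-ultraviolet probe or with transient absorption in an alkane at the same pump wavelength. Look for one band feeding another, and compare them with calculated triplet absorptions. Use a second solvent to help assess cooling, and seek gas-phase confirmation before scoring exact rates.

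If every state is easily ionized and the bands are separable, keep your benchmark.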